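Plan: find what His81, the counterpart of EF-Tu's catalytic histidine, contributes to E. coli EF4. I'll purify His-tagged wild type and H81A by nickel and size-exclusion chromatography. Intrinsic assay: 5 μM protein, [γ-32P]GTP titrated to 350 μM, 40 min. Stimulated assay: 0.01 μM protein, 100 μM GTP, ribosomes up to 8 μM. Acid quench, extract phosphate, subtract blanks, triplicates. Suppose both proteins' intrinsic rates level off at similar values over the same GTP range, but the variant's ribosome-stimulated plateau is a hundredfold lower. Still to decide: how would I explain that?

The intrinsic titration reports how free EF4 handles GTP: the concentration range over which it saturates reflects apparent nucleotide affinity, and the plateau gives basal turnover. The ribosome titration reports how fast EF4 turns over once ribosomes are no longer limiting. In translational GTPases, docking against the sarcin–ricin loop swings the conserved histidine into the active site, where it helps position the attacking water.

Could H81A simply be failing to bind GTP? That would shift its intrinsic curve to higher GTP concentrations or prevent saturation. Instead, both proteins level off over the same range and at similar rates. A hundredfold loss at 100 μM GTP would require a drastic binding defect, and these curves show none. Weaker ribosome binding alone does not fit either, since extra ribosomes would overcome it, whereas here the plateau itself is lower.

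I would therefore explain the result as a selective loss of ribosome-activated GTP hydrolysis. His81 contributes little to the slow basal reaction, consistent with its side chain pointing away from the active site in free EF4. On the ribosome, it moves into place and helps organise the water and γ-phosphate for rapid hydrolysis, which alanine cannot do.

The conclusion to write up is that His81 is dispensable for GTP binding and basal hydrolysis but contributes about a hundredfold to ribosome-stimulated turnover, matching the role of His84 in EF-Tu.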